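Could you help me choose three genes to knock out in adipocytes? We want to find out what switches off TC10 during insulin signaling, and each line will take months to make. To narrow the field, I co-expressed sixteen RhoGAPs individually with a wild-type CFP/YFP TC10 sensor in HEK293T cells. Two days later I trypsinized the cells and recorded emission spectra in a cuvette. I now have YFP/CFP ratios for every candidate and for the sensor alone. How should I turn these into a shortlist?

The usual approach is to pick the candidates that lower the ratio most, but your ranking may be largely noise. Trypsinization alone can take overexpressed TC10 sensor in HEK293T cells from nearly fully active to baseline. A real GAP then has almost nothing to lower, and you could discard the gene you want. Treating all samples alike does not recover that range, and you cannot count on ice to protect it.

Repeat the measurement in attached cells before ordering any guides.

1. Seed coated, clear-bottom plates. Alongside the candidates, include sensor alone, constitutively active and inactive mutant sensors, and a sensor-free blank. Use p50RhoGAP as the positive control and Rap1GAP1 as the negative control.
2. About 48 hours after transfection, rinse gently, fix in the wells with 3.7% formaldehyde for 15 minutes, and wash with PBS. Use live attached controls to confirm that fixation preserves the gap between the mutants.
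3. Read from below under PBS at several positions per well, exciting near 433 nm and collecting from 450 to 600 nm. If plate background is excessive, use widefield ratio imaging.
4. Subtract the blank and calculate R as emission at 527 nm divided by emission at 475 nm.
5. For sensor alone, calculate (R − R_inactive)/(R_active − R_inactive) from identically prepared mutants. You want a value near one. If it is near zero, or p50RhoGAP fails, you cannot exclude any candidate.
6. Shortlist the candidates that consistently lower R relative to sensor alone over at least three independent transfections. Try isolated catalytic domains too, since they can behave differently from full-length proteins.

Include a trypsinized set of controls in the first run, because the evidence for this effect is limited to one sensor and cell line. Your shortlist will identify proteins that can lower TC10 activity when overexpressed, possibly indirectly. The knockouts can then test whether they matter in adipocytes.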